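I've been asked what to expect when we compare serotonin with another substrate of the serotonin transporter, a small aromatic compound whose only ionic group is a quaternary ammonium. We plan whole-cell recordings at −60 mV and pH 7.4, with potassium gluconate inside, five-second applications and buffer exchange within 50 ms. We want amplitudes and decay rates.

Washout timing depends on the compound really being gone. One that diffuses into cells can return and prolong its own signal. Lipophilic amines can do this, which is why they call for pH 5.5 and a direct switch into blocker, sometimes losing all their apparent slowness relative to serotonin. Results vary between labs, so that needs checking whenever one is used.

That route requires a neutral base, however, and a quaternary ammonium has no proton to give up. Acid would leave its charge unchanged. I expect an ordinary saturating curve and a decay governed by the transporter's cycle, near 3 s⁻¹ if the return step is limiting. I'll keep pH 7.4, wash with buffer and fit single exponentials.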